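Dear student,

A hasty reader, seeing that a biotin-labeled section had been checked with an avidin colour stain, would declare it spoiled for protein capture. In fact, sections stained with Deep Space Black give much the same protein profiles as unstained ones. Hot detergent extraction probably removes the avidin and leaves the covalently bound biotin available.

Something similar happens when measuring drugs in pigmented rat eyes. Brief formalin treatment sounds ruinous, yet most of the drug remains, for reasons still unclear. Avoiding fixation leaves drug-rich pigment stuck to the retina, which then reads too high. Each time, the signal is sturdier than its reputation, and the precaution has a price.

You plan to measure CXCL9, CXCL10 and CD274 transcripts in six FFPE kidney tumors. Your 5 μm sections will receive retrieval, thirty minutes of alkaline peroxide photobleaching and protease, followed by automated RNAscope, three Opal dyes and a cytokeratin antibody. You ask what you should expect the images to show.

Your order keeps every assay component out of the bleach, as though all were equally delicate. But the assembled amplification trees, like the biotin and the drug, come through usable. Your price for sheltering them is impaired staining, probably because alkali degrades RNA before the probes arrive. Expect a darker background, too few spots and some falsely negative cells. I can't say how many, as the evidence is slight and qualitative.

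The comparison stops short of the dyes, which bleach may destroy, so don't simply move it to the end. Put it after hybridization and AMP1–3, before the first HRP reagent. Rinse in PBS and lay the slides in fresh 4.5% hydrogen peroxide and 24 mM NaOH in PBS, on a white lightbox for 30 minutes. Rinse thoroughly with sterile deionized water and wash buffer before developing. Try PPIB controls with and without bleach first, and if counts fall, shorten the bleach but keep its position.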